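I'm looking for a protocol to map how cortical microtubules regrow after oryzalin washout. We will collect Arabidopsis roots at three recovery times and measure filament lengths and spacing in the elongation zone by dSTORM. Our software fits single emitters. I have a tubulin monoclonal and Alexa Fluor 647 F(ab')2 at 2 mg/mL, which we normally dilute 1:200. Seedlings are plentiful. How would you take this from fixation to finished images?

The decisive change is to start your secondary at 1:50,000, or 0.04 µg/mL. Your usual 10 µg/mL can leave no recognizable filaments. Since walls limit TIRF, the light must penetrate farther, adding defocused fluorescence to the root's own glow. Heavy labeling also leaves too many neighboring dyes on at once.

Optimize on untreated seedlings before the time course.

1. After fixation and gentle wall digestion, reduce autofluorescence for 20 minutes in 1 mg/mL sodium borohydride.

2. Apply the monoclonal at about 1 µg/mL throughout.

3. Divide the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Incubate at 37°C for three hours, wash, and postfix.

4. Mount in switching buffer with beads for drift correction. Set the beam slightly under the critical angle and acquire 20,000-30,000 frames near 20 Hz, with each blink spanning two to three frames.

5. Obtain precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where N is photons per event, a is pixel size, s is the standard deviation of the point spread function, and b is background noise in photons per pixel. Dropping the background term would flatter the hazy samples.

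6. Use the most precise condition that preserves continuity, likely 0.04-0.1 µg/mL. Go lower if blinks overlap. Gaps despite isolated blinks point to excessive dilution or damage, either of which could masquerade as incomplete regrowth.

7. Superimpose roughly 30 isolated, point-like clusters. Their full width at half maximum should match 2.35σ, around 40 nm in a good preparation. Expect individual microtubules to measure 50-60 nm across and pairs about 70 nm apart to resolve.

Avoid freeze shattering here, because snapped microtubules would corrupt your lengths. These concentrations are provisional, and outcomes in other labs have been inconsistent, so trust your pilot and repeat it if you change conjugates.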